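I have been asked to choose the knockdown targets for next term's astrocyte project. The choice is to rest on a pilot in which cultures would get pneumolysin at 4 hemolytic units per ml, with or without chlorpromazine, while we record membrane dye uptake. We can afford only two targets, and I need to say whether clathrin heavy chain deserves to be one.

Most people would run the pilot as written and drop clathrin if the drug did nothing. But at higher pneumolysin doses, chlorpromazine makes glial injury worse and fails to inhibit uptake, although it inhibits at a low dose. I could discard a good target that way.

I will use about 1 hemolytic unit per ml and score the propidium iodide-positive fraction during uptake with vehicle, each agent and both. If the pair adds damage, I will repeat both readouts with less toxin. If uptake falls without extra damage, clathrin goes on the order.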